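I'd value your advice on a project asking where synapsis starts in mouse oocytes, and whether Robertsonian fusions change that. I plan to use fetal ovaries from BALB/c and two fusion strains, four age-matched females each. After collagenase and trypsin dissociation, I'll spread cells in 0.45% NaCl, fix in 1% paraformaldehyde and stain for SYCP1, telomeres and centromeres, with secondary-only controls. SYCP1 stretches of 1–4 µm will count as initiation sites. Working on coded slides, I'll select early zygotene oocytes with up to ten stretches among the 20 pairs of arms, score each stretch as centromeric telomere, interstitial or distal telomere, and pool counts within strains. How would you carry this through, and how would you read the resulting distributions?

Short stretches in early nuclei are reasonable proxies for initiation, and fusions preserve the 20 arm pairs. What gives me pause is the scoring: mouse Robertsonian junctions generally lack detectable telomeres, so a start there could be called interstitial. Your centromere stain resolves that, though, since any stretch touching a centromere can count as centromeric. I'd score roughly 50 oocytes per female and pool for display, but compare strains using per-female proportions, because stretches within an animal aren't independent. Remember that interstitial sequence offers much more length than the ends do. A distal excess would then indicate preferential distal initiation, and a consistent shift in both fusion strains would support a fusion effect, although genetic background could contribute.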